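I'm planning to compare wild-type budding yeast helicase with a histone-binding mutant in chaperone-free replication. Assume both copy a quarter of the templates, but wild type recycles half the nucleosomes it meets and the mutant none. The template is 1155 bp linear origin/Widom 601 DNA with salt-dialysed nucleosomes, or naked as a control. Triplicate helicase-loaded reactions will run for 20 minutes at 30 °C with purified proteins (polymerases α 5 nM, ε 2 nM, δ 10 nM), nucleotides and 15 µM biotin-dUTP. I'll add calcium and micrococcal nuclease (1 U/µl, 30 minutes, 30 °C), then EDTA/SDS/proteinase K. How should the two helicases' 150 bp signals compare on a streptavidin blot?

Let's follow 100 nucleosomes. Forks meet 25, so wild type puts about 12 onto labelled DNA and the mutant none. Another 75 remain on unreplicated DNA, sixfold more than our signal. Since the polymerases and biotin-dUTP are still present during digestion, could polymerase ε or δ label those cut ends and give a false 150 bp band?

We can count the available thymine positions. Each recycled nucleosome protects a nascent strand with roughly 35 to 40, giving about 450 in total. The unreplicated cores offer 150 ends, so replacing one thymine at every end would give 150 positions, about a third of the real signal. The competition between biotin-dUTP and dTTP affects both counts similarly.

Actual end labelling should fall well below that. Micrococcal nuclease leaves 3′ phosphates, which must be removed before extension. Calcium also hinders synthesis, histones obstruct the trimmed ends, and the nuclease keeps attacking exposed additions. Even if a tenth of the ends were labelled, we would get only about 3% of the wild-type signal.

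We should therefore see a clear band near 150 bp with wild type and little or none with the mutant, close to the digested naked control. Equal replication gives similar labelling before digestion, but only recycled nucleosomes protect that label.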